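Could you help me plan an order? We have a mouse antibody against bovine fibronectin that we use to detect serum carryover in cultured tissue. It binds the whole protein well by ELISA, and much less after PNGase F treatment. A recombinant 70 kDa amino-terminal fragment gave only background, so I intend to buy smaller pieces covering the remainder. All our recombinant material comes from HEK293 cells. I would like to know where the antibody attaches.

Order domains covering the whole protein, including the heparin-binding and gelatin-binding regions inside your blank 70 kDa fragment. An antibody can miss a large piece yet bind strongly to part of it, even when the same cells made both. Nobody knows how often this happens, but one plate will check your case.

Titrate the domains beside the large fragment and whole fibronectin, ideally with two control antibodies per domain.

Your digestion result suggests glycan involvement, so check it against mock-incubated and denatured, reduced samples. Then compare protein from ordinary and GnTI-deficient cells. Weaker binding to the latter points to processed glycans.

In whichever domain binds, remove each N-glycosylation site separately, including those carrying complex glycans. Divide each mutant's area under the titration curve by the wild-type area. Low ratios identify candidates, whose glycan class you should check by site-specific mass spectrometry.

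Finally, remove the candidates singly and together in full-length fibronectin, and also delete the region. Unchanged binding could mean an incidental fragment interaction or compensation elsewhere, so the location stays provisional until this test supports it.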